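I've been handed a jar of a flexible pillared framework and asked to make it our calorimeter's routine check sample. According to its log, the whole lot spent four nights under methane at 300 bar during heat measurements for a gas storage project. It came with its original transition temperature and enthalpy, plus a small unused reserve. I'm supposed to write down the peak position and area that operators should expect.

My first thought is to copy the original numbers, since 300 bar sounds too mild to collapse anything. But collapse thresholds depend on the medium, and methane gets into pores. Hours under nitrogen can leave ZIF-4 with its transition tens of kelvin away and much of its mass inactive, some converted to a dense polymorph. I don't know whether that carries over here, so this jar counts as a new material until measured. Otherwise, operators might blame a healthy instrument.

I'll scan the jar and the reserve at ambient pressure, using a wide window so I don't miss a faint, displaced peak. Then I need quantitative diffraction on either side of whatever transition I find. Subtracting the dense and untransformed mass fractions from one gives f, and ΔS(total)/f describes the crystals still working. Operators need the heat per total mass, though, because they weigh everything.

I can't count on evacuation to undo a dense phase. I'll also repeat the scan after storage and cycling. If it drifts, this jar won't serve as a check sample.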